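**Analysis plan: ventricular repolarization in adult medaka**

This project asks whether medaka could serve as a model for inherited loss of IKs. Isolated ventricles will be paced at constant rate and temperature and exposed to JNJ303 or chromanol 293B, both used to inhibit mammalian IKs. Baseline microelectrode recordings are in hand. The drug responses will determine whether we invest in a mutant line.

Prolongation alone will not justify proceeding. In zebrafish, JNJ303 prolongs action potentials while barely inhibiting Kv7.1/KCNE1, and medaka may behave similarly.

**Measurements.** We will average action potential duration (APD) over ten beats at 25, 50, 80 and 90% repolarization, at 0, 10, 20 and 30 minutes, alongside time-matched controls.

**Primary criteria.** First, APD80 − APD25, calculated per heart, must increase beyond drift, indicating slower late repolarization. Second, percentage APD80 prolongation must be greater during IKr block. We will establish a stable baseline after 30 minutes in 10 µM E4031, then add each drug without removing E4031.

**Supporting criteria.** APD25/APD80 should fall. Oocyte voltage clamp will establish whether our concentrations inhibit medaka Kv7.1 with and without medaka KCNE1.

**Interpretation.** We will credit IKs only if these results agree. Early prolongation without a late component will be reported as suggesting another target. The criteria rest on sparse zebrafish evidence, so we will check that E4031 lengthens the late interval in medaka and report confidence intervals to show what small effects remain possible.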